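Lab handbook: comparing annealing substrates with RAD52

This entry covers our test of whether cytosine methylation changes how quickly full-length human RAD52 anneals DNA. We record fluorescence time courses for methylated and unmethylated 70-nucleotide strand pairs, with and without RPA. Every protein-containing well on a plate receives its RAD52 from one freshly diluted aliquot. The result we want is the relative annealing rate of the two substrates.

1. Confirm the protein source on the plate sheet. Separate RAD52 preparations, especially C-terminal deletions, can differ in their shares of open and closed rings despite passing gel, mass and CD checks. Closed rings can have about a tenth of the ssDNA affinity and gain nothing from RPA. Here one aliquot supplies both substrates, so the input is identical and you can proceed without separating anything.
2. Use magnesium-containing buffer with about 0.3 nM strands and, where included, RPA. Titrate RAD52 upward from below one ring per strand, because too much inhibits annealing.
3. Alternate the substrates across replicate wells and include controls without RAD52, so that timing and spontaneous pairing do not bias the result.
4. Subtract the control rates and compare initial rates directly. Their ratio measures the methylation effect for this preparation, since only the DNA changed.
5. Record the lot, because ring composition is inconsistent between labs. If you later compare lots or variants, check each by high-resolution cation exchange and electron microscopy, and assay matching forms.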